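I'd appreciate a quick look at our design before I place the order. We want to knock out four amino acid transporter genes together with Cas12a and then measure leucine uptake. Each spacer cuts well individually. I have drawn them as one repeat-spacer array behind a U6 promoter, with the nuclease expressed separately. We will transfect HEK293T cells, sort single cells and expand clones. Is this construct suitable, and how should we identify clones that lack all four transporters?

Your construct is a reasonable one to order. Compact arrays become a concern in stably transformed rice, where they can yield few complete knockouts despite Cas12a's own processing activity. There, the remedy is a dedicated Pol II guide cassette with hammerhead and HDV ribozymes around every crRNA. You are working in HEK293T cells, however, and compact U6-driven arrays work in mammalian cells, so you have no reason to add those parts.

Transfect as planned, enrich for transfected cells, and sequence amplicons from all four loci in the pool. Reports on array performance differ between labs, so use this step to confirm that yours works before investing in clones. If one target edits weakly, try a replacement spacer.

Next, sort single cells and genotype the expanded clones. Keep those with disruptive mutations in every allele and no remaining wild-type sequence, remembering that this line can carry more than two copies of a locus. Measure leucine uptake in several independent knockout clones alongside control clones that went through the same handling.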